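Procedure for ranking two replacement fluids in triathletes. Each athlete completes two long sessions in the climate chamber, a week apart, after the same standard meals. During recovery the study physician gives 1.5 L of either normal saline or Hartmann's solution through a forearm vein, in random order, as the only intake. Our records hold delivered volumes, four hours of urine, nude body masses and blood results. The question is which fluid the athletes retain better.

Calculate retention as (intake − urine)/intake and compare it within each athlete, as usual.

That formula can mislead when people drink concentrated milk drinks after hard exercise. Carbohydrate may escape absorption, even without known lactose intolerance, and carry enough water into stool to cancel an apparent urine saving. Stool must then be measured for each drink. Here both fluids enter a vein, so neither puts carbohydrate in the bowel, and there is no reason to add stool collection or breath hydrogen testing.

1. Take intake from the volume actually delivered. Fluid left in the bag or line never reached the athlete, and the comparison depends on matched intake.
2. Total the urine from the start of the infusion to the final void at four hours. Leave out the void made before the infusion, because that urine was formed before treatment.
3. Calculate retention for each visit. For example, 1,500 ml delivered and 300 ml of urine would give (1,500 − 300)/1,500, or 80%.
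4. Subtract each athlete's saline value from their Hartmann's value. Pairing removes stable differences between people. Report the mean difference with its confidence interval, and show the individual values so that readers can see the spread.
5. Check the result against nude body mass change. Expect the gain to be somewhat below intake minus urine, because water also leaves through skin and breath. Those losses should be similar under the same resting conditions.
6. Review plasma osmolality and plasma volume change. They help with interpretation, since retained fluid does not all stay in the circulation.

Report the fluid with the higher retention as better retained over four hours, provided that the paired comparison supports a difference.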